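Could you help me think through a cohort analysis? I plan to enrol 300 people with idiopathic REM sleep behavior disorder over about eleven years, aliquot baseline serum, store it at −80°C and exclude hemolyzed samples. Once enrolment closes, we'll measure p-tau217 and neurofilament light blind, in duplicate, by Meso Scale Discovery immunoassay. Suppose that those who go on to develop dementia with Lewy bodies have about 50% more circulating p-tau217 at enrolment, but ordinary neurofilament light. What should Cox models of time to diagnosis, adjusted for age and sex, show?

The models should show that higher baseline p-tau217 predicts earlier diagnosis of dementia with Lewy bodies, with a hazard ratio above 1, while neurofilament light's hazard ratio sits near 1. The size and precision of the p-tau217 estimate will depend on the spread of values and the number of diagnoses, so 50% more protein needn't mean a ratio of 1.5.

Your earliest recruits will have both the longest storage and the longest follow-up, but drift is unlikely to matter. Both proteins keep well in aliquots at −80°C, and Cox models already account for unequal follow-up. Any slow loss would lower levels in early recruits, who supply most diagnoses, rather than create their excess.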